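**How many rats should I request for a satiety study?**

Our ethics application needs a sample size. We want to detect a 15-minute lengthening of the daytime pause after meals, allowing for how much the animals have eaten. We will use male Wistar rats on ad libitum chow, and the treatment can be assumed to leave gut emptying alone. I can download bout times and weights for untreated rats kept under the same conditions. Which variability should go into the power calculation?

**Best answer**

Use the variability of waits after adjusting for gut fullness. It is tempting to take the standard deviation of the satiety ratio, first interval over first meal size. However, that ratio predicts light-phase waits less well than fullness in freely fed male Wistars on chow, so you would be sizing the study around the poorer predictor.

For each untreated rat, set fullness x to zero after a long pause and step through all its bouts. Calculate x_start = max(0, √x_previous_end − 0.00055 × gap/2)², with gap in seconds since eating ended, and add the grams eaten to get x_end.

Pool the daytime meals and fit interval = a + b × fullness at meal end. Plenty of scatter will remain, and your calculation must include it.

Now simulate experiments by resampling whole rats into two groups, using your planned recording length. Add 15 minutes to one group's intervals, refit both lines and test the difference at a shared, observed fullness. Request the smallest group size that reaches your target power.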